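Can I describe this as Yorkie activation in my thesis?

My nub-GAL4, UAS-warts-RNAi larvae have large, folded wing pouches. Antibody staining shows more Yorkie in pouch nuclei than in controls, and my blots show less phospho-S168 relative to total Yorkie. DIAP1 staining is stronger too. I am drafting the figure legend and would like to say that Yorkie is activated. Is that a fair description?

Best answer: People normally read nuclear, less phosphorylated Yorkie as active, and the catch is that reaching the nucleus does not guarantee binding to targets. That matters when TOR is inhibited in the wing pouch. There, Yorkie accumulates in nuclei and loses S168 phosphorylation while its enhancer occupancy and target transcription go down. Had you knocked down Tor, I would ask for several transcriptional reporters before accepting any claim about activity.

What you knocked down is Warts, the Hippo pathway kinase that phosphorylates Yorkie at S168 and so keeps it in the cytoplasm. Nothing in your cross inhibits TOR. Your staining and blot therefore have their ordinary meaning, and DIAP1 is a useful supporting readout when the Hippo pathway is altered directly. The overgrowth fits as well.

Go ahead and call it activation. Quantify the nuclear-to-cytoplasmic Yorkie ratio per disc, give the phospho-S168 to total Yorkie ratio across independent lysates, and show DIAP1 beside controls imaged with identical settings. You do not need chromatin immunoprecipitation to support this legend.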